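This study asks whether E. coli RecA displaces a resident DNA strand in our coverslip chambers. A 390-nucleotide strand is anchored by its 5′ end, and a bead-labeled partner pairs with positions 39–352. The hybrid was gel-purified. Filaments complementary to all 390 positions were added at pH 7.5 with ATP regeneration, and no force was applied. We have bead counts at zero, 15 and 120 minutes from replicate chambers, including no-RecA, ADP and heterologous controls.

**Substrate assessment.** We will analyze bead release directly, with no change of construct or buffer. Low activity would be hard to interpret if the immobilized target were short and fully duplex, because such targets barely exchange in force-free assays at pH 7.5. Here the partner leaves 38 nucleotides exposed at each end, all complementary to the invader, so that concern does not apply.

**Outcome.** For each chamber and time, release equals the number of initially tethered beads lost divided by the number present at time zero. Beads stuck to the glass at the start will be excluded.

**Comparison.** We will report release in the complete reaction minus release in each control at the same time point, with confidence intervals that treat chambers as replicates. Matching times matters because beads also detach without exchange, and those losses accumulate.

**Interpretation.** Release that grows with time and clearly exceeds all three controls will be read as RecA-mediated displacement. We will make no claim about initiation inside intact duplex, since pairing may begin on the exposed ends.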